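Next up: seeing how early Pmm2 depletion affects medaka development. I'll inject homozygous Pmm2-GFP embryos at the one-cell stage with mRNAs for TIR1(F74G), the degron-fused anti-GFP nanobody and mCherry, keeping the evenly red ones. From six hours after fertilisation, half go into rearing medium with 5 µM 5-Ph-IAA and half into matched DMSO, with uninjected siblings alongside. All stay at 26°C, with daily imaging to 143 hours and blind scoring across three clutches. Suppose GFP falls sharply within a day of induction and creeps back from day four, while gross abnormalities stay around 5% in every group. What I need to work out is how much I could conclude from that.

The first consideration is what the treatments do besides removing Pmm2. The auxin analogue could disturb development, as could DMSO, injection, the three foreign proteins or daily imaging. Any important toxicity would, however, raise abnormalities in the exposed groups. With about 5% everywhere, including uninjected siblings, there is no excess to explain. An analogue-only group would matter much more if defects had appeared.

The nanobody can also alter GFP brightness by binding, and the degron can cause some degradation without inducer. Both injected groups contain the same machinery, though, so a sharp fall specific to 5-Ph-IAA points to induced degradation and shows that the compound crosses the chorion. Bleaching would likewise affect both groups. Comparing DMSO embryos with uninjected siblings would reveal substantial leakiness, and the return from day four fits decay of the injected mRNAs and their products while Pmm2 synthesis continues.

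The label sets the more relevant limit, because GFP reports tagged protein and says little about how much enzyme the embryo needs. A modest remnant can sustain considerable glycosylation, as the health of human carriers with about half-normal activity suggests. Existing glycoproteins and sugar precursors could also bridge part of a short depletion. If the mothers were heterozygous, untagged maternal enzyme would add an invisible, undegradable reserve, whereas homozygous mothers would remove that concern.

The supported conclusion is that the system produces a strong, temporary reduction of Pmm2-GFP, and that this depth and duration of depletion causes no detectable rise in gross abnormalities through 143 hours at 26°C. It would not show that Pmm2 is dispensable, that glycosylation is normal, or that the first hours before depletion and the stages after recovery are insensitive. Measuring enzyme activity and glycosylation at the GFP minimum would establish how much loss the embryos actually tolerated.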